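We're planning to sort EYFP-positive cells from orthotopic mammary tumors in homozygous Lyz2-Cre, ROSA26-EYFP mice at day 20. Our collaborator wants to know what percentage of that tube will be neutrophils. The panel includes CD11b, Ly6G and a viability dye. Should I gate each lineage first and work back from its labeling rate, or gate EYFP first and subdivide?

Starting from a label leaves out whatever it misses, which misleads when you generalize to the whole population. That can happen here: even with two Cre copies, only about 20% of tumor neutrophils may glow, well below healthy blood. The cause is unknown and labs get differing results, so claims about total infiltration would need a coverage check.

Your question, though, concerns the tube. Dark neutrophils belong in neither its numerator nor its denominator, however many there are. Gate live single cells with the sort's own EYFP boundary, and report the percentage that are CD11b+ Ly6G+.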